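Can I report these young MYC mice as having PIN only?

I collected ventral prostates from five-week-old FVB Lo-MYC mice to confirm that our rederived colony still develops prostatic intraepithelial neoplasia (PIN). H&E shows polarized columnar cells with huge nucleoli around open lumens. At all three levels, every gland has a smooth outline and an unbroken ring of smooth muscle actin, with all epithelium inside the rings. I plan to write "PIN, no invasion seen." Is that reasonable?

Go ahead and report PIN with no invasion seen, using the slides you have. Actin staining becomes misleading when cribriform lesions lose their muscle coat while still in situ. Those bare glands can be mistaken for cancer, so a firm carcinoma call then needs both infiltration and complete absence of keratin 5 or p63. Your glands all have unbroken coats with no epithelium outside them, which leaves no suspect border for a basal stain to resolve. The huge nucleoli are typical of PIN, and PIN is expected at five weeks.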